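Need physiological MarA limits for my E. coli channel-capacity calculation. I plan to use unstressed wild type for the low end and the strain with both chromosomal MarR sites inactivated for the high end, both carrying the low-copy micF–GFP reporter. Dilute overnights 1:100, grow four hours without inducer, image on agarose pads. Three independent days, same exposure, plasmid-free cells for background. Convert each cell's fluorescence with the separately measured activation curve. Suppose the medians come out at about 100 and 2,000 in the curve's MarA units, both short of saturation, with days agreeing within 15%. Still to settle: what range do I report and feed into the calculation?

Report a range of about 100 to 2,000 in the activation curve's MarA units, and use those as the input limits. That is a 20-fold span, or 1.3 decades. Describe the endpoints as the median reporter-derived levels in unstressed and fully derepressed cells.

The high end comes from an engineered strain, so it is fair to ask whether real chemical stress would land somewhere quite different. Inducers such as salicylate raise MarA by relieving MarR repression of marRAB. Inactivating both MarR sites removes that same repression, so it approximates the limit that increasing induction approaches. Unstressed wild type supplies the normally repressed end. Weaker stresses should fall between them, which is what I want from a pair of bounds, since channel capacity is optimised over input distributions within the allowed range.

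For the ceiling to be badly low, a stress would have to raise MarA severalfold beyond full derepression by another route, and nothing in this plan points to one. Some chemicals also activate micF through SoxS or Rob, but that extra fluorescence would not represent extra MarA. Leaving out inducer therefore makes the conversion easier to interpret.

The measurements support the numbers. Both medians are short of saturation, so the curve can be inverted, and plasmid-free cells account for autofluorescence. Agreement within 15% across three days is tight compared with a 20-fold span. Even shifting the endpoints by 15% in opposite directions gives a span of roughly 15- to 27-fold. In the low-noise limit, where capacity grows roughly with the logarithm of the number of distinguishable levels, that amounts to a few tenths of a bit at most.

The calculation can go ahead with a minimum of 100 and a maximum of 2,000, with the day-to-day spread quoted for each.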